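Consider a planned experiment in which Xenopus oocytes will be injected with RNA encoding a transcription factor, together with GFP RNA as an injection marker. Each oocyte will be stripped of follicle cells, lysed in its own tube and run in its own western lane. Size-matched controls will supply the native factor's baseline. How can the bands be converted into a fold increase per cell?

Signal from n pooled cells is proportional to x₁ + … + xₙ, where each x is one cell's protein content. Dividing by n recovers only the mean. That mean can conceal a responding minority even when GFP is uniform, so pooled samples call for staining the protein itself.

These lanes have n = 1. The sum reduces to one oocyte's content, and a nonresponder appears in its own lane. Load equal fractions, stay in the linear range, and report each band divided by the control mean as that cell's fold change.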